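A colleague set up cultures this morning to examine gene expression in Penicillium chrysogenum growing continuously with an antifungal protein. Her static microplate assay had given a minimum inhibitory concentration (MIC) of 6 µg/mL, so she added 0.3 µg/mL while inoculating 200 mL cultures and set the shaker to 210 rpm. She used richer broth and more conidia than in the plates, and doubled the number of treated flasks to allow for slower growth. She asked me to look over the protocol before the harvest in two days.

The dose comes from static wells, yet it meets ungerminated conidia in strongly shaken flasks. There, about MIC/60 can block growth entirely and half as much can cost some 95% of the harvest, even with her richer broth and heavier inoculum. At MIC/20, every treated flask may stay empty. This is not established for every protein, so she should test twofold steps from MIC/16 to roughly MIC/1,000 under these exact conditions, weigh the mycelium against untreated controls, and adopt a dose giving repeatable partial growth. Briefly treating established mycelium would answer only an acute question.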